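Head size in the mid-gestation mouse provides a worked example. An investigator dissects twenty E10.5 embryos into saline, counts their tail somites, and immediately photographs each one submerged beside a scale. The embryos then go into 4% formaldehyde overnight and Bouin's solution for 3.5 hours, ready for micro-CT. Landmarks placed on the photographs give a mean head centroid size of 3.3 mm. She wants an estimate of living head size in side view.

Landmark coordinates arise from an image, and they record the specimen as it was when that image was made. If imaging follows Bouin's fixation, an embryonic head may already be more than a quarter smaller in linear terms. A conventional 10–20% allowance is then inadequate, and division by 0.735 gives a starting estimate. Formaldehyde–glutaraldehyde mixtures remove nearer 2–8%, though shape can still suffer during scanning in air. Reports differ among laboratories, so anyone using these figures should check them against the same embryos measured fresh and processed.

Here the landmarks come from photographs taken before any fixative touched the tissue. Later treatment cannot affect them, and the ordinary calculation stands.

Convert the coordinates to millimetres, find their centroid, sum the squared distances from it, and take the square root. Average across embryos, and repeat some landmarking to gauge error. The investigator should report 3.3 mm as the fresh, two-dimensional centroid size, together with its spread and the somite range. Dividing by 0.735 would inflate a sound measurement by about 36%.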